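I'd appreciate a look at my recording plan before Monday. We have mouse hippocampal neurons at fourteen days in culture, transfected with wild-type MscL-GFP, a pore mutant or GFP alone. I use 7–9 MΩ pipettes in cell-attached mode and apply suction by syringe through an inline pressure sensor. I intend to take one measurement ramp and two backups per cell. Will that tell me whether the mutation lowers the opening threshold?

It could miss even a large effect. The most important change is to keep stimulating each patch and compare its full responses. These are large, relatively quiet currents that close sharply when you release the syringe. Your first ramps will often give partial responses instead, bursts of small events with nearly the same threshold in both constructs. Scoring those can make a sensitized channel seem to need almost twice as much suction, probably because the cytoskeleton initially opposes stretch.

**Start with pilots.** Keep your pipettes matched across groups. Settle on a ramp rate, rest interval and cycle cap. Try about ten cycles, since no optimum is known.

**At the rig,** pull to around 150 mmHg without stopping at the first flickers. Release, wait for recovery and go again until you have several full responses or hit the cap. Save everything, including changes that resemble drift. Treat GFP-only neurons the same way, expecting no comparable current.

**For analysis,** hide the construct names and pressure traces while classifying every sweep by shape. Remove sweeps that do not come back to baseline. Then restore the pressure trace and read it where evoked current begins or the slope clearly changes. Calculate separate partial and full averages per patch, and test the full averages with cells as replicates. A patch that never converts contributes no full threshold. Report how often that happens, how many cycles conversion takes and the partial thresholds.

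**Validate the result,** because the evidence for this behavior is limited and your mutant may differ. Graph threshold by cycle to confirm that full responses level off, and check that excised patches open at similar pressures.

**When writing up,** estimate tension with τ = γ + rP/2, taking adhesion γ as 1.6–3.7 mN/m, r as tip radius and suction P at 133 Pa per mmHg. State that these thresholds describe repeatedly stretched patches, since untouched neurons may respond differently.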